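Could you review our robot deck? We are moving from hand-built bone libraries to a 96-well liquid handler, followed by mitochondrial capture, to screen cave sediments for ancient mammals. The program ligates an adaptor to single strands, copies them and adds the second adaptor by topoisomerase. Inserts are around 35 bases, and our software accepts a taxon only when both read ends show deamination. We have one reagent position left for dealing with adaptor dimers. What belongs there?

The customary choice is uracil-DNA glycosylase plus APE 1, which cuts uracil-containing dimers. However, it attacks ancient uracils too, and can abolish 3′ C-to-T despite the copying step. Your software could reject genuine taxa with normal yields, mapping and 5′ damage.

Leave that position empty. Substitute an abasic dSpacer for the uracil near the first adaptor's 5′ end, and copy and amplify with uracil-tolerant polymerases. This curbs dimers, though less effectively in very poor wells. Before capture, pilot blanks and serial dilutions, and confirm damage at both ends in a known ancient extract.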